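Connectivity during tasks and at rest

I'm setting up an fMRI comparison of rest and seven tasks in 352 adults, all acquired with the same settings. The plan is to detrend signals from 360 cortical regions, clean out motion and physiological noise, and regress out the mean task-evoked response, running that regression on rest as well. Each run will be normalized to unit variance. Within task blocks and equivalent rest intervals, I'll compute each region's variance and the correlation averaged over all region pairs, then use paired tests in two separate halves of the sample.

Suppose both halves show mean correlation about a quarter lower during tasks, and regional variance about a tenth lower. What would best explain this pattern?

Correlation is covariance divided by the product of two standard deviations, so it can fall because shared fluctuations shrink or because independent noise grows. The variance helps separate these. For noise alone to cut correlation by a quarter, total variance would have to rise by about a third. Extra noise during task blocks would raise their variance even after normalization, yet you see a fall. Normalization could hide a rise spanning the whole run, but identical acquisition and cleaning give little reason to expect one that large, and it would not explain the dip within blocks.

Treating regions as roughly alike, covariance during tasks is about 0.75 × 0.9, or 0.68 of its resting value in normalized units, so the shared component falls by roughly a third.

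The best explanation is that task engagement dampens ongoing fluctuations shared across cortical regions, lowering variance and correlation together. Running the same regression on rest accounts for variance lost simply through fitting, and agreement between the halves makes chance unlikely.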